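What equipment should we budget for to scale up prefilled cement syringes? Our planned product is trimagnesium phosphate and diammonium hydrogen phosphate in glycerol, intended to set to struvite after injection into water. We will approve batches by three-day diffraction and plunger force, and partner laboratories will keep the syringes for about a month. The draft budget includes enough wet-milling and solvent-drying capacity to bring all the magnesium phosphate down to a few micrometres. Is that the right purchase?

Put the money into dry milling to about 13 µm. Taking everything to 3.5 µm would forfeit about ninety percent of your struvite, triple the dittmarite and more than double the plunger force, with no reduction in unreacted powder.

You need fines for only a quarter of the magnesium phosphate, if you blend at all. Scale from 4.5 g coarse, 1.5 g fine, 1.5 g diammonium hydrogen phosphate and 3.2 g glycerol. This gives up some struvite for better cohesion and about a third of the coarse paste's fresh force. However, your month of storage raises that force four- to fivefold, erasing the gain.

Could drying the powders and glycerol beforehand limit the stiffening? My guess is that it would help, so age dried and undried pilot batches for a month in your chosen syringe and compare forces.

Price the syringes too. Moving from a 13.6 mm barrel and 2 mm outlet to a 10.6 mm barrel and 3 mm outlet lowers the blend's force roughly tenfold.

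Buy the dry mill now, and add a small wet mill only if the aged blend passes your batch tests.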